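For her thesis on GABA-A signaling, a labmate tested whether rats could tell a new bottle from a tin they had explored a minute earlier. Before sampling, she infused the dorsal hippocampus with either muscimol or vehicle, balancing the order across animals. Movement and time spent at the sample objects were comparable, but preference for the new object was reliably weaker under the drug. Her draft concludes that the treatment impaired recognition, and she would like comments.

I agree with her reading. Lost preference becomes suspect after a GABA-A blocker such as picrotoxin, especially ventrally, because even "subconvulsive" doses can bring seizure signs and poor sampling. She used an agonist, which suppresses firing, and exposure to the objects was matched. She can therefore keep the standard within-rat comparison of (novel − familiar)/(novel + familiar) and report the impairment. The brief delay is no objection, since one-minute recognition can require the dorsal hippocampus. Published dorsal findings are mixed, so anyone building on hers should confirm it in their own setup.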